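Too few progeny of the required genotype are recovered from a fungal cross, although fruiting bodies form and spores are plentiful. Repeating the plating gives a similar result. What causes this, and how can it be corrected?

My best bet is that spores of the required genotype are formed but germinate or grow poorly, with linkage the next possibility. First check the expectation, since three unlinked markers plus a particular mating type give only one in sixteen.

To distinguish the causes, germinate a counted number of spores on fully supplemented, nonselective medium and genotype about 100, including the smallest, latest colonies. Dissect tetrads instead if your species allows it.

If only the desired class is scarce and many spores fail, it is probably sick or lethal. Incubate longer, isolate germlings before they are overgrown, and try a lower temperature or osmotic support. If it appears normally without selection, check your supplements and drug dose, and allow recovery before selecting.

If a parent was heavily mutagenised, even a harmless allele or mating type can be scarce, probably because linked rearrangements or mutations kill spores. Random picking won't restore 1:1, so divide the number you need by the fraction seen among unselected progeny, and screen that many plus a margin.

If germination is good but both recombinant classes are scarce, the loci are linked. Screen more progeny, selecting for one or both markers. Loci 2 cM apart give about 1% of each recombinant class, so 300 progeny give a 95% chance of finding one.

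If nearly everything resembles one parent, suspect carryover of vegetative cells or conidia, or selfing. Recheck the parents and use ejected spores or cleaned, individual fruiting bodies.

Should the genotype remain elusive, make the second mutation directly by transformation, using a conditional allele if the combination appears lethal.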